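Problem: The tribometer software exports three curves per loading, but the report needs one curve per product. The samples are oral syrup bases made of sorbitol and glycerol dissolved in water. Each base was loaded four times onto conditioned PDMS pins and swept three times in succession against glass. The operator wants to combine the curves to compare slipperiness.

Solution: Average the three sweeps at each speed within each loading, then report the mean and standard deviation of the four loadings.

Successive sweeps need separate treatment when the sample is an emulsion, because sliding may turn its droplets into a fat film that lowers later readings. First sweeps of fresh portions then provide the representative curve. These bases are simple solutions containing no fat, so that film cannot form. All three sweeps measure the same liquid, and combining them reduces noise.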